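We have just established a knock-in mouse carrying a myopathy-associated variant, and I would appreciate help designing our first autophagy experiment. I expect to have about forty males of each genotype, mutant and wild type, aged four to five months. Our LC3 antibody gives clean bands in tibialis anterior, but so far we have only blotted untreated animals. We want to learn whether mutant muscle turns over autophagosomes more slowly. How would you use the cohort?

Spend a few wild types on a pilot before assigning the rest. Untreated muscle cannot separate autophagosome formation from breakdown, so you will need colchicine to hold up breakdown. It typically increases LC3-II in mice that are eating normally, which can expose a genotype effect without fasting. However, some laboratories get no increase, and you must find out whether yours is among them.

1. Give fed wild types vehicle or 0.4 mg/kg colchicine by intraperitoneal injection, repeat at 24 hours, and dissect the tibialis anterior at 48 hours. Look for an unmistakable LC3-II increase. Use the variability for a power calculation, since groups of five suit only large differences.
2. If that succeeds, allocate each genotype to fed vehicle and fed colchicine groups on the same timetable. This is sufficient for basal flux.
3. If it fails, or you also want to measure the response to induction, include corresponding groups fasted during the treatment period. Do not try to rescue the assay with extra colchicine. Even 0.6 mg/kg can be lethal.
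4. Have any fast explicitly approved. Two days without food can mean losing around a fifth of body weight, enough to reach humane endpoints, and myopathic animals may cope less well. Leave water in place, pilot under close observation, and use the minimum duration at which colchicine produces accumulation.
5. Put mutants and wild types on shared gels, load generously at about 100 µg per lane, and express LC3-II relative to a loading control.
6. Obtain flux for every genotype and diet by taking the vehicle average from the colchicine average. Test the genotype-by-colchicine interaction separately for fed and fasted mice.
7. Support any difference by counting autophagic vesicles in electron micrographs, and assay LC3 mRNA for transcriptional changes. Avoid resting the case on p62, which can go up in fasted muscle.

When writing up, label a fasted difference as induced flux. Should fed wild types never accumulate LC3-II, describe basal flux as unresolved. You could then pursue it in cultured myotubes, using 200 nM bafilomycin A1 for 3.5 hours.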